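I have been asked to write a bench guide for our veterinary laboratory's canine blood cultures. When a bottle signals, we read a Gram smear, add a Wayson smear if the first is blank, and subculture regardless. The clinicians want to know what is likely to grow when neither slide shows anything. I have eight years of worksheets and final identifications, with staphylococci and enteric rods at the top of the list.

That list mostly describes organisms we could see. To end up in the bottles I care about, an organism has to escape two slides, and a rare group that often escapes can outnumber a common one that hardly ever does. In adult human cultures, yeasts, chiefly Candida albicans, can make up about half of such growth. The evidence for that is narrow and may not carry over to dogs, so I need our own rates.

I will work from the original worksheets, since someone may have corrected the Gram report after seeing the Wayson. Leaving out control bottles, I will tally each group's isolates as seen on the first Gram (G), seen only after Wayson (W), or seen on neither (M). C. albicans gets its own row.

The key figure is M/(G+W+M), which tells me how often each group escapes altogether. W/(W+M) tells me how well the second slide recovers it. The guide will rank groups by their share of total M, with confidence intervals, and state separately how often nothing grows. If counts are too small to rank, I will say so.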